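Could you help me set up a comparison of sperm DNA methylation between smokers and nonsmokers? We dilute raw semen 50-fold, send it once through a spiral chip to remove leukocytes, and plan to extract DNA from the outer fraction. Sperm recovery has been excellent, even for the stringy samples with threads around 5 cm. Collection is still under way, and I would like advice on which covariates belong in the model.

Secure purity before modeling, because leukocyte DNA could masquerade as a smoking effect. In stringy, unwashed semen, most leukocyte-sized particles can exit with normally focused sperm despite dilution, perhaps displaced by gel.

For threads over 2 cm, plan four passes at your washed-cell flow rate, reloading the outer fraction and discarding the inner. The first couple mainly condition the fluid, and later ones remove cells. In test aliquots, watch for 10-µm beads returning inward, and prewash if they never do. Evidence is limited, so count actual leukocytes before extraction. Then consider age and batch.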